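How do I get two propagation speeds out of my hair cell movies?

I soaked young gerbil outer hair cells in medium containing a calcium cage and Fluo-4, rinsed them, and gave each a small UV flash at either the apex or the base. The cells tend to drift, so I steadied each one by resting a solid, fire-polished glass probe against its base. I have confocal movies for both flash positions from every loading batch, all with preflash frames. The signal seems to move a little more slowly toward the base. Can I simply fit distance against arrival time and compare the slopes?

The glass at the base of your cells is solid, so nothing passes between it and the cytoplasm. You can fit the slopes as you propose.

Slow spread toward the base would be suspect if a whole-cell pipette were attached there. An open pipette washes out native buffers and keeps delivering unphotolyzed cage, which binds Ca²⁺. That probably creates a sink, weakening approaching signals and making one direction look slower. Your cells took up their reagents from the bath and have no such reservoir.

Proceed as follows:

1. Average the preflash frames to obtain F₀ for each pixel, and convert every frame to (F − F₀)/F₀.
2. Draw the long axis of the cell, and plot the normalized signal against axial position and time.
3. At each position with a clear response, find when the signal reaches half of its local peak.
4. Fit distance from the flash against that half-rise time. With micrometres and seconds as the units, the slope estimates speed in µm/s.
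5. Compare apical and basal flashes within each batch, using responses of similar amplitude, because bath loading leaves the internal concentrations unknown. Report the difference with its uncertainty across cells.

Look over the traces before accepting the fits. A plateau that lasts longer in larger responses suggests that the dye is saturating, in which case you should repeat with a weaker flash. Check where the spatial peak lies, too. Passive diffusion should leave it at the flash site, whereas a delayed peak elsewhere suggests release from stores.

Both cage and dye add some buffering, so state your loading conditions alongside the speeds. If the directional difference survives amplitude matching and exceeds its uncertainty, report it as a feature of these cells under those conditions. The probe gives you no reason to change how you load them.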